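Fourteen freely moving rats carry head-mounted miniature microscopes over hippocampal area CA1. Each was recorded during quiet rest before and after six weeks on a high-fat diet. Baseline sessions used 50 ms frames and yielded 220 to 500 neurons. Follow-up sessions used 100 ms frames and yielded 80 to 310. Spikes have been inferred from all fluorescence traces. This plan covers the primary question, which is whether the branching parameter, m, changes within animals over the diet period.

Sessions will be compared at one common neuron count. Multistep regression tolerates randomly missed spikes, but a miniature microscope follows fixed cells and sums their spikes into slow frames. This can bias m downward, severely below roughly 100 neurons. If we kept every cell, losing neurons by follow-up could imitate a diet effect, even with each rat as its own control.

1. We will sum spikes per frame into A(t), regress A(t+k) on A(t), and fit the slopes to r_k = b·m^k. Lags will cover a common duration of several autocorrelation times, τ = −Δt/ln(m), where Δt is the frame interval.

2. To test stationarity, we will also fit an offset exponential and a line. A session fails if the offset more than halves the squared residual, the two τ estimates differ by more than twice the smaller, or the line beats the plain exponential. A nonsignificant mean slope alone will not disqualify a clearly decaying curve.

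3. For each session, we will refit many random neuron subsets at several sizes and plot m against count. Entirely flat curves would make matching unnecessary.

4. Blind to time point, we will choose one count where the curves level off. Our provisional minimum of 125 derives from one model, so the plots will decide. Rats falling short in either session will be excluded, with shortfalls reported by time point. A tiny common count is unsuitable because the bias also depends on true m.

5. We will average repeated draws per session and treat each result as a probable lower bound, especially where curves still rise.

6. Before calculating paired differences, we will convert to 50 ms using m_ref = m^(50 ms/Δt).

7. Since matching is an untested precaution, we will repeat the comparison at other counts, including a lower one that restores excluded rats. We will also confirm that shuffling time flattens r_k to about zero.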